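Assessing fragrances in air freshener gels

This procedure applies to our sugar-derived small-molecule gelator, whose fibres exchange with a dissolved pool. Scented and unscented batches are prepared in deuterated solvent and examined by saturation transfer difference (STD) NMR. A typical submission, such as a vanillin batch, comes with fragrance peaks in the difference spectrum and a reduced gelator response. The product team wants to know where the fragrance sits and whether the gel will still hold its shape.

1. Withhold any verdict of displacement. That reading assumes a limited set of sites, whereas fibres can grow by taking in fragrance, even a bulky one. Reduced gelator STD can accompany firmer, weaker or unaltered gels.
2. Keep total gelator equal in both batches, because replacing some with fragrance dilutes it.
3. Wait for steady intensities, then quantify fully relaxed proton spectra against a coaxial standard. Since rigid material gives no visible signal, the solid fraction is 1 − visible concentration/total concentration.
4. Acquire carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra to see what is rigid. Keep samples wet, or solutes will precipitate. Broadened fragrance peaks point to incorporation. Sharp peaks matching pure fragrance, with new powder diffraction reflections, indicate its own crystals.
5. Irradiate where only the network resonates, for example 0 ppm against 40 ppm, for 0.25–6 seconds. Fit STD = (I₀ − Isat)/I₀ to STDmax[1 − exp(−kt)]. Report the initial slope, STDmax × k, which suffers less from relaxation and rebinding.
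6. Classify using steps 3–5 together, because STD alone cannot decide. Fragrance STD plus broad CP/MAS peaks supports incorporation, with stiffening plausible if solid gelator has increased. Weak STD alone suggests surface contact, which may leave firmness intact. Neither signal suggests dissolved fragrance. If dissolved gelator rises, expect softening and monitor setting for hindered nucleation or growth.
7. Cross-check by variable-temperature proton T₁. Incorporated, exchanging fragrance follows the gelator, its protons sharing similar values until melting, while free fragrance behaves as in solution throughout. Strong negative nuclear Overhauser effects with the gelator add support. Remember that very slowly exchanging molecules escape STD.
8. Measure the storage modulus before approval, because this approach has little testing across gelator types. Treat changes near 10% in modulus or STD as possible noise.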